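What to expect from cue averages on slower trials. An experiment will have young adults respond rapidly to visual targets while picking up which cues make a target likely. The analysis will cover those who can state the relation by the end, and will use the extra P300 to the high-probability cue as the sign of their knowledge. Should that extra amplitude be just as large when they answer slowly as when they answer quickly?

Expect less on slow trials, even though people know the rule. Fast and slow high-probability trials differ much as the cues do, and a strict whole-scalp test detects no cue difference in subsets matched for response time. The subtraction could thus understate knowledge. Because results vary from lab to lab, check within participants by contrasting the fastest and slowest high-probability thirds and by pairing cues on response time. Accept a disappearance only when same-sized unmatched subsets from the same people pass the same test. If the full pattern appears, rely on verbal reports for knowledge.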